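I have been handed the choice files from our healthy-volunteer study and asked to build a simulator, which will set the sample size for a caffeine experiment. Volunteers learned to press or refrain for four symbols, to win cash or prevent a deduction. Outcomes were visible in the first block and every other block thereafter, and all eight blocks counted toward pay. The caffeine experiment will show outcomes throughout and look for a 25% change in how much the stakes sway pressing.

My first thought is to calibrate on all trials. But that assumes blocks without outcomes measure the same Pavlovian bias, and I should expect theirs to be larger, maybe by about 40%. Pooling would then inflate my baseline, and the target change, by about a fifth. Sample size scales with the inverse square of the effect, so at the same variance I would recruit roughly 30% too few people.

First, I will get accuracy for every person, condition and block, and form (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), keeping the block types apart.

Second, I will fit a mixed model, accuracy ~ action × valence × block type × centered block number. With nogo, avoid and no-feedback at +0.5 and the rest at −0.5, a positive action × valence × block type coefficient is the increase I expect. I want its participant random slope if estimable, since omitting it can overstate precision.

Third, I will read off the time trend. The no-feedback blocks run later, and I cannot assume practice shrinks bias.

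Fourth, I will list the four condition changes, overall accuracy, and go minus nogo accuracy. I expect pressing to decline mostly for deduction symbols, making go-to-avoid worse and nogo-to-avoid better. The total could rise slightly and falsely reassure me.

Fifth, because the evidence behind my expectation is sparse, I will refit single trials with logistic regression and compare each no-feedback block with those beside it.

Sixth, I will compare learning models in which go bias, Pavlovian weight or both depend on block type. Lower perceived control might strengthen Pavlovian influence, but caution with go-to-win near ceiling could mimic that. Without control ratings, I will keep any explanation provisional.

Last, I will simulate from the feedback-block parameters, since those best match the caffeine experiment, and give a range of sample sizes reflecting their uncertainty.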